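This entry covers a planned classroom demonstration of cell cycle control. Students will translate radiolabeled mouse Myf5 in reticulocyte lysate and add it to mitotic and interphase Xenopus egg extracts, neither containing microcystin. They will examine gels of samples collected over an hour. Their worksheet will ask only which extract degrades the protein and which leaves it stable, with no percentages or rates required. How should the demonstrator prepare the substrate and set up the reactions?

Use the translation untreated in both extracts. Untreated Myf5 is degraded in mitotic Xenopus extract and is stable in interphase extract, which is exactly the contrast students need to see.

Extra preparation is needed when someone wants to know how much Myf5 the mitotic extract can destroy. Reticulocyte-made Myf5 is degraded less completely there than it is after phosphatase treatment, so a quantitative experiment compares untreated, phosphatase-treated and mock-treated portions. This worksheet asks only where degradation occurs. No estimate of its extent is being made, and the contrast holds whatever causes the difference between preparations.

1. Prepare one radiolabeled translation for each group to use in both reactions. A shared substrate ensures that a difference between the reactions comes from the extracts.
2. Dispense 18 µL of mitotic extract into one tube and 18 µL of interphase extract into another, and bring both to 25°C. Matching volumes and temperatures keeps the comparison fair.
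3. Add 2 µL of translation to each tube, mix gently, and immediately transfer a small sample into SDS sample buffer. This records how much protein was present at the start.
4. Take samples of the same volume at intervals through one hour. Several points make a progressive loss easy to distinguish from one badly loaded lane.
5. Run both series on the same SDS gel and image them together, so that the exposure is identical.
6. Have students consider all the Myf5 bands in each lane together. Phosphorylation slows the protein in mitotic extract, and protein that has merely moved up the gel has not been destroyed.
7. Have them compare each series with its own starting lane. Some signal remaining in the mitotic series does not alter the answer, because the question is whether there is a loss.

Record which extract degraded Myf5, and run the practical with no phosphatase or mock portions.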